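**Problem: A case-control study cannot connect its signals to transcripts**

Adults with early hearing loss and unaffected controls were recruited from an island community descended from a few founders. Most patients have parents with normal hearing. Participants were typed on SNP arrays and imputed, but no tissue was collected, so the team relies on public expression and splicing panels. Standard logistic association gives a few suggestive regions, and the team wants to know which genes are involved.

**What to suspect.** Unaffected parents and shared ancestry suggest recessive risk. A per-allele test places healthy carriers halfway between the homozygotes, losing roughly two thirds of the chi-square signal when a fully recessive allele has 20% frequency.

**What to change.** Supply recessive association results to S-PrediXcan and colocalization, even though the public weights assume dosage. Carriers can have intermediate splicing and normal hearing, so the two codings can still point to one haplotype.

Start with logistic mixed models that include genomic relatedness, using 0/1/2, 1/0/0 and 0/0/1 for reference homozygotes, heterozygotes and alternate homozygotes. Test only where minor allele and relevant homozygote frequencies exceed about 0.5%. Save the more significant recessive result for every variant, flipping 1/0/0 signs to match the alternate allele.

Next, compare scans. Where recessive peaks are taller, use the complete, unthresholded recessive results in both tools. Loci that fit additively keep their additive results.

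Run S-PrediXcan on both splicing and expression. In Z = Σ w·z·σ(variant)/σ(prediction), only the GWAS scores z change, while the dosage weights w and standard deviations σ stay as supplied. Regressing case status on predicted expression would remain an additive test. Bonferroni-correct genes and intron clusters separately.

Then apply coloc.abf at peaks below P = 5×10⁻⁸, with windows spanning local linkage disequilibrium. Accept significant genes only when PP.H4 exceeds 0.8. Confirm that conditioning on the best colocalized variant erases the peak, and plot the proportion affected and the panel's RNA measurements by genotype.

**What to watch.** Evidence is limited to one livestock breed. Selecting the better coding exaggerates significance, and dosage correlations match recessive tests imperfectly, so examine a QQ plot excluding the peaks. Failure in one tissue does not exclude a gene. With few homozygotes or additive risk, expect no benefit.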